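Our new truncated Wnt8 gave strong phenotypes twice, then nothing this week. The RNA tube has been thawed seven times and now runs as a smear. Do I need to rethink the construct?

No, that smear points to degraded RNA, which would explain losing a phenotype you've already seen twice.

Make a fresh capped batch from clean linearized template and check for a sharp band after heating in formamide loading buffer. Store it at -80°C in single-use aliquots of 1 to 2 µl, and replace your water in case it carries RNase.

Inject your original dose, plus half and double, since batches vary in potency. Include an RNA you trust in the same clutch. If both fail, look at needle calibration and the embryos. If only the fresh Wnt8 fails, sequence the plasmid prep before redesigning anything.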